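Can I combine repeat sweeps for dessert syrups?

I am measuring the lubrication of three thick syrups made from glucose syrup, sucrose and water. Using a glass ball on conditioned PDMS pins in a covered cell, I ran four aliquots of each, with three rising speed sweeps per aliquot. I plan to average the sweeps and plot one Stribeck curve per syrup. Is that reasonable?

Best answer: Averaging consecutive sweeps is standard, and its weakness is that it assumes sliding leaves the sample unchanged. With emulsions such as cheese spread, fat droplets may merge into a film that lowers later friction, so you would represent the product using first sweeps of fresh aliquots. Your syrups contain only carbohydrates and water, however, and have no fat to release. Your pins are also already conditioned. Go ahead and average the three sweeps within each aliquot, then plot the mean and standard deviation across the four aliquots at every speed.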